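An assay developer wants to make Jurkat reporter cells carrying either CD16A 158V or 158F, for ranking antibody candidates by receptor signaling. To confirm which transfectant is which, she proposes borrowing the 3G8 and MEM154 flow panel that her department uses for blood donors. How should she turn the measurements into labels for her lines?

The host cell has changed, and MEM154's performance on fresh donor NK cells does not validate it elsewhere. Its signal reflects receptor quantity as well as variant, so dimness implies F only where V is reliably bright. In plasmid-transfected NK-92 cells, even V stains weakly and separates poorly from F, probably because receptor is scarce. For Jurkat cells the question is open, and she would need reproducible separation of sequence-verified V and F Jurkat controls before trusting the stain. She should label her lines by sequencing their cDNA and confirm surface expression with 3G8.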